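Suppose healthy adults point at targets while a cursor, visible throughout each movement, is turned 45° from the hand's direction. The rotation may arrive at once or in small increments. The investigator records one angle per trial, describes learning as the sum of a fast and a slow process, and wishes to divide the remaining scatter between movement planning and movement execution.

That division must allow for scatter that grows during training, rapidly after an abrupt rotation and slowly under a gradual one. Constant noise cannot reproduce this growth.

Begin by calculating residual variance and lag-one autocovariance in 21-trial moving windows, averaged over participants. Planning noise persists into the following movement and raises autocovariance, whereas execution noise prompts an opposite correction and lowers it. At abrupt onset the group mean rises, which favors planning noise.

To model it, give both processes a planning variance s² and enlarge the fast one to s² + κ²(m² + P). Here κ is fitted, and m and P are the fast state's mean and variance, calculated from the model and schedule without conditioning on observed movements. A generalized Kalman filter, with execution noise in both output and state update, provides a workable likelihood.

Recent error and the fast state are both large early on, and which one governs the noise remains unknown. When both residual curves rise, therefore, fit each scaling and judge it by those curves as well as AIC.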